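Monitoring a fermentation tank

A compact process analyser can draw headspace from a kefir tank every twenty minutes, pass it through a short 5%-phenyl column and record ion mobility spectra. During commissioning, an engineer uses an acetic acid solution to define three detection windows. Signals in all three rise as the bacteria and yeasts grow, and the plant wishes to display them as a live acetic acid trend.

Validate the windows before naming the trend. Ethyl acetate and diacetyl can fill all three, whereas the acid may register nothing even near 700 mg/L. Experience varies between instruments, so feed this analyser each compound separately. Most importantly, sample a comparable low-yeast batch with at least as much assayed acid. Empty windows then argue against the acid. In that case, measure it independently and provisionally rename only windows matching the aroma standards. Where diacetyl overlaps the acid, fit a polar column or try a drift tube near 120 °C, if it is rated for that temperature.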